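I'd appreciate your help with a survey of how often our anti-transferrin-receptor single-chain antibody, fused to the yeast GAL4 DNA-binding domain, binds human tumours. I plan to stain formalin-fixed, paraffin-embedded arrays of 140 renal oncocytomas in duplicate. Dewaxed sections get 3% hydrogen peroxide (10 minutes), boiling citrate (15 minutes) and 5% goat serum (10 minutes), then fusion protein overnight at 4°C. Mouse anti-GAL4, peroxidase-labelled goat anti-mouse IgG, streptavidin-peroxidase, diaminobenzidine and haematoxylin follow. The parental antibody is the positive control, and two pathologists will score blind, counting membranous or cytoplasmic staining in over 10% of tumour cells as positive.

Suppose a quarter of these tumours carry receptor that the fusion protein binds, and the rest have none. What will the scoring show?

I start by asking what could put peroxidase on a section that has no receptor. Endogenous peroxidase should be largely destroyed by the peroxide, so that worries me little. Streptavidin-peroxidase, though, will bind any accessible biotin, and neither peroxide nor goat serum blocks that.

How much biotin should I expect? Oncocytoma cells are packed with mitochondria, whose carboxylases carry covalently attached biotin, and boiling citrate unmasks it after fixation. That should give diffuse, granular cytoplasmic staining, easily exceeding the 10% threshold. Since cytoplasmic staining counts, both pathologists would score it as positive, and the parental antibody control would look reassuring without exposing the problem.

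I therefore expect nearly all 140 tumours to score positive, rather than the roughly 35 that really bind the fusion protein. I would drop the streptavidin-peroxidase, which has no useful target because the secondary already carries peroxidase and is not biotinylated. If more sensitivity is needed, I would use a biotin-free polymer system. Before staining the arrays, I would run oncocytoma sections without fusion protein, with and without streptavidin. They should turn brown with it and stay clear without it, and the corrected survey should then approach the true quarter.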